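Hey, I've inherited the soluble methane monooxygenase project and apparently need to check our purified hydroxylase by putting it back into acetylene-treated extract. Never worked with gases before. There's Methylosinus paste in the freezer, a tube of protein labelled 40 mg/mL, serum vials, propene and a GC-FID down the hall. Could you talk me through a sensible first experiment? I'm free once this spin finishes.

Aim to show that your hydroxylase restores propene oxidation. Acetylene inactivates the extract's own hydroxylase during turnover, sparing the reductase and protein B. First confirm the paste was grown with low copper, or it won't contain soluble enzyme. Have someone show you the cylinders and GC, as both gases are highly flammable, and dispense them in a hood.

Lyse the paste cold in 25 mM MOPS, pH 7, and clarify, aiming for 10 to 20 mg/mL. Add protease inhibitors because protein B gets clipped easily. Today, just test that extract. Seal 0.5 mL in a 10 mL vial, replace 2 mL of headspace with propene using a gastight syringe, and inject NADH to 5 mM. Shake at 30 °C and measure propene oxide at 5 and 15 minutes against a standard (a volatile carcinogen).

If it's active, incubate extract with NADH and about 2% acetylene in air for 15 minutes, flush thoroughly with nitrogen, then readmit air. With fresh NADH, compare mock-treated extract, treated extract, treated extract plus 0.5 mg hydroxylase (12.5 µL), and hydroxylase alone. Keep this first dose at or below roughly 0.1 mg per mg of extract protein, since excess hydroxylase may lower the rate, probably by tying up scarce protein B.

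Only the first and third should make appreciable product. If rescue fails, flush longer and try a quarter, half and twice the dose, as your optimum may differ. If you have purified protein B, try adding it equimolar with the hydroxylase before blaming your protein.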